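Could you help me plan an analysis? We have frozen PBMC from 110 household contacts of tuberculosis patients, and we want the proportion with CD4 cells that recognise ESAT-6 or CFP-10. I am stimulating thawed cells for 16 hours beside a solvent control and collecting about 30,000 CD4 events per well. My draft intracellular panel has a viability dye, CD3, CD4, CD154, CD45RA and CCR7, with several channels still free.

Spend those free channels on cytokines, because that will affect your answer more than anything else. In this format, CD154 can appear positive in something like half of IGRA-negative people and change little when they convert. IFN-γ, TNF and IL-2 follow conversion much better.

Subtracting the solvent well will not rescue CD154. With your event count, a background of 0.6% would leave a 95% counting error of about ±0.12 percentage points on the difference. Any non-specific activation from stimulation would remain too. Here is what I would do.

1. Add all three cytokines, and examine every marker's uncorrected frequency in the solvent wells.
2. Make your primary gate CD4 cells positive for at least one cytokine. CD154 co-expression is useful supporting information, but tabulate cells with CD154 alone separately.
3. Export positive and total CD4 counts for both wells, and fit MIMOSA, a Bayesian mixture model for such pairs. Failing that, use one-sided Fisher's exact tests with Benjamini–Hochberg correction.
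4. Accept a contact as a responder only if the false discovery rate is no more than 0.01 and the stimulated frequency reaches three times background. Expect to miss some weak responses, perhaps a quarter to a third of recent converters.
5. Describe CD45RA and CCR7 only in responders, since those proportions have no background correction.
6. Put IGRA-negative and IGRA-positive people from the same community through the identical protocol, with samples from either side of conversion if possible. A useful readout should tell them apart, which solvent wells cannot show you.

Please keep that last step, as the CD154 evidence is limited and other groups' findings are mixed. Heavily exposed contacts can also have real responses without IFN-γ, so describe any CD154-only signal as unresolved. For samples you have already stained, get cytokine or IGRA results before counting anyone as sensitised.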